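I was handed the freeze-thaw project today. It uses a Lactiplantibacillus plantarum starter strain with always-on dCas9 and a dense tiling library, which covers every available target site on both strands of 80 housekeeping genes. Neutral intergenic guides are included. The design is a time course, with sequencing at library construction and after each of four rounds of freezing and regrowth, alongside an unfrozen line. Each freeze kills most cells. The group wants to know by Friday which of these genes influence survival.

Most people would first keep the guides that pair with the coding strand, since those repress well, and use the rest as background. But many of my targets are ribosomal. With dCas9 always on, their strong guides probably disappeared before the first freeze. Their template-strand guides should persist, and even slight repression matters for such dosage-sensitive genes. I would be putting my only usable partial loss-of-function alleles into the null.

So I will split guides by strand first, keep the two sets apart throughout, and take the null from the intergenic guides.

Using frequencies at each round, I will calculate log2(unfrozen/initial) for baseline fitness and log2(frozen/unfrozen) for response. My count threshold goes where replicate agreement falls apart. A gene with at least two coding-strand guides above it in the unfrozen line gets scored from those. An essential gene that has lost them gets a clearly labeled template-strand score. If that is flat, I can't conclude anything, because the knockdown may be too slight.

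For each round, Z is the gene's mean response minus the null mean, divided by the null standard deviation. I will add Mann-Whitney tests against the intergenic guides, corrected for multiple testing.

The key figure will show template-strand guides grouped by function. I predict that the ribosomal group rises, since reduced translation can protect against killing, while cell wall and replication genes may fall. The evidence comes from antibiotics in another species, though, so freezing could behave differently.

A small baseline cost in the rising guides would support real knockdown. It also raises a worry, because slow growers look enriched if the unfrozen line doubled more. I need absolute colony counts before and after freezing. For that I will request inducible knockdowns of a few hits that sit last in their operons, titrated to about 50–90% of control fitness without stress. Friday's list will be provisional.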